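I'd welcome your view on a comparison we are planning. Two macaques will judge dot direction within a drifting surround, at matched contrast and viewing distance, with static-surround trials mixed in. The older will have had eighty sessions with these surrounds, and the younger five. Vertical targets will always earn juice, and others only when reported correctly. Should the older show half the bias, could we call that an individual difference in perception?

Your subjects will have had unequal opportunities to learn that their bias is expensive. Wherever feedback punishes a systematic tendency, experience builds an opposing response habit, and what you observe is the tendency minus the habit.

Paying for every vertical target doesn't prevent this, because the surround still drives one-sided errors on neighbouring directions. Eighty sessions allow far more compensation than five. Two monkeys with identical percepts could thus give exactly your result, and matching their experience would still leave their learning rates free to differ.

Give each animal reward boundaries at its own perceptual shifts from its first drifting surround. Estimate these after every trial in a joint fit, anchoring the static surround at zero and including a common decision bias that never enters the boundary. Use informative priors, refitted between sessions, but avoid narrow ones that would pull both animals toward the same value. If the older monkey has already trained under the present rule, make the comparison with a new animal rewarded this way.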